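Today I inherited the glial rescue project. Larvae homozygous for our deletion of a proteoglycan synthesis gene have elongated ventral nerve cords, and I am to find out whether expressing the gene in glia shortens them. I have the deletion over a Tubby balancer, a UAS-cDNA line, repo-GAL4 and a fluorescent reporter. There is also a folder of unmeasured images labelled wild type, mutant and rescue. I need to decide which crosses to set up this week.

A cord length from a rescue larva reflects the driver insertion as well as the gene being expressed. Mine, repo-GAL4, is a lethal insertion in repo, which glia need to differentiate. One copy can make an elongated cord nearly half as long again, so the folder's mutant and rescue groups could match despite a sizeable rescue. That estimate rests on slim evidence from one background, and I need my own.

First, I will confirm the insertion and its homozygous lethality in our stock, and treat it as a second mutation.

Second, and most important, I will make homozygous mutants with one driver copy (D). They must share their driver chromosome and reporter with the rescue larvae (R), which also get one cDNA copy. If I can manage only three groups, they will be D, R and wild type (W). I will exclude Tubby larvae, since a short body reduces cord elongation.

Third, I will calculate D − R from the means, with its confidence interval, and the fraction rescued as (D − R)/(D − W). Partial rescue might only undo the driver's enhancement, so it would not prove that the original defect was repaired.

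Fourth, if time allows, plain mutants (M) will give me the driver effect, D − M. Should that be near zero with a narrow interval, a driverless baseline will do. UAS-only mutants will test for leak, and wild types carrying the driver will show whether it acts alone. Blaming repo dosage, as opposed to GAL4 or linked variants, would take an independent repo allele.

Meanwhile, if the old images show R equal to M, I will say only that normal length was not restored.

Finally, I will confirm any rescue with another driver and check where it is expressed. For instance, gcm-GAL4 is also active in hemocytes, so it cannot establish glial action alone.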